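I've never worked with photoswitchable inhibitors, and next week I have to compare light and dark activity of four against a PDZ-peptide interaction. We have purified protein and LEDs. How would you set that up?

I'd use fluorescence polarisation with a red-labelled peptide, so readings are less likely to switch the compounds.

1. Record absorbance spectra before and after illumination to find the exposure needed and relaxation rate. For typical azobenzenes, try 365 nm for one to five minutes.

2. Titrate PDZ against 10 nM peptide, then fix it near the Kd.

3. Split dark-adapted stocks under red light, illuminate half, and make threefold dilutions from 100 µM on separate plates, with 1% DMSO throughout.

4. Include solvent-only, unlabelled-peptide and protein-free controls on both plates. Read triplicates after 15 minutes and compare IC50 values.

If relaxation takes minutes or less, illuminate in the plate just before reading, controls included. Without a plate reader, use pull-downs. Some photoswitchable tweezers stick to resin, hiding inhibition. Yours may not, but first check that none colours bait-free beads or makes them retain prey. Finally, switch back, since restored activity argues against photodamage.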